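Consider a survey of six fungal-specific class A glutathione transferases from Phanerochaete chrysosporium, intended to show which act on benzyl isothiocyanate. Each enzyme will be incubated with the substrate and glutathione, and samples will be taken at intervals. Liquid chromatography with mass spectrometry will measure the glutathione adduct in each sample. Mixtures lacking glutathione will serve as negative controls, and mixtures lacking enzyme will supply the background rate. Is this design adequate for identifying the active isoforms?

The design is adequate. Whether a glutathione-free mixture is a true negative depends on what the assay detects.

Trouble arises with this enzyme class when the signal is cleavage of 4-methylumbelliferyl acetate. That ester is slowly cleaved without glutathione, and adding 5 mM glutathione speeds up some isoforms while leaving others undetectable. In such an esterase screen, both conditions must be scored against their own enzyme-free blanks, or active enzymes are missed.

Here the measured product is a glutathione adduct. It cannot form in a mixture that contains no glutathione, whatever else the enzyme may do there. Treating those mixtures as negatives therefore discards no activity of the kind being sought.

Use them to confirm that nothing else in the sample is mistaken for the adduct. Plot adduct concentration against time for each complete reaction, take the initial slope, and subtract the slope of the enzyme-free mixture, which accounts for spontaneous conjugation. Score as active those isoforms that clearly exceed this background, and keep the glutathione-free mixtures as negative controls.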